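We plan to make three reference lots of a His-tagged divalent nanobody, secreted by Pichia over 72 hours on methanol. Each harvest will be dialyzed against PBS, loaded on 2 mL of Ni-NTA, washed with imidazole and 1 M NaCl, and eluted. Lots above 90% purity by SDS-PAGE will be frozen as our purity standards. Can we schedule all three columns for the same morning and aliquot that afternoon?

Most people would worry about poor capture from spent medium, but your dialysis takes care of that.

My concern is that your release test sees only protein. An impurity of another kind can pass unnoticed, and if it grips the product itself, it follows that product through washes that clear everything else. Repeating the preparation then reproduces the impurity too.

Methanol-induced Pichia supplies just such a substance, a yellow pigment that sticks to secreted nanobodies, probably through a mixture of hydrophobic, electrostatic and hydrogen-bonding contacts. It survives both imidazole and 1 M NaCl. All three lots could pass, agree nicely, and enter the freezer less pure than their labels claim.

Put a pilot day ahead of the main run. Purify two small portions in 20 mM Tris, 150 mM NaCl, pH 8.0, washing both with 20 column volumes containing 20 mM imidazole. Give one a further 20 volumes with 1% lauryldimethylamine N-oxide (LDAO), then 30 without detergent. Don't substitute Triton X-100, which leaves the color in place. Elute with 300 mM imidazole, compare antigen binding, and record spectra at matched protein concentrations against elution buffer.

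If the untreated portion has a broad peak near 400 nm, and the treated one stays active with nothing detectable from 350 to 500 nm, treat all three lots. Expect little protein loss, and allow time for an extra 40 mL of LDAO wash and 60 mL of rinse per column.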